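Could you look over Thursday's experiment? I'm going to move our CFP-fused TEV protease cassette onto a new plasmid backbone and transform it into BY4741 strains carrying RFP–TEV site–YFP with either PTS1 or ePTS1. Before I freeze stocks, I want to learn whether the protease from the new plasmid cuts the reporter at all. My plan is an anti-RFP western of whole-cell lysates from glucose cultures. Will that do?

Yes, a western is the right tool. Trouble with these strains begins when band intensities are used to rank import, because PTS1 and ePTS1 blot alike despite a roughly tenfold difference in peroxisomal RFP enrichment at high protease. You only need a yes or no on cleavage, and that answer doesn't depend on where or when the cut happens.

Here is the plan.

1. Grow each reporter strain with the new plasmid and with empty vector. Include the old protease plasmid as a positive control.
2. Harvest equal amounts of cells and lyse them quickly under denaturing conditions, so that cutting stops at harvest.
3. Run the samples beside a size ladder, transfer them and probe for RFP.
4. Look for a product near the size of free RFP, about half the mass of the full fusion. It should be clearly stronger than any background breakdown in the empty-vector lane.

If that protease-dependent band appears, record the plasmid as active and freeze your stocks.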